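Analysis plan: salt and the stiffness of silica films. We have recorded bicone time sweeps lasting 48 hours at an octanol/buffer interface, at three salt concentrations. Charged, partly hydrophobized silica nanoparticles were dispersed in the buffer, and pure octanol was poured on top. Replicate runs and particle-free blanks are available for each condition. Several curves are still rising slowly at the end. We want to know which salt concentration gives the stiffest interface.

A rising modulus can reflect sediment when dense particles start above the interface, as happens when an upper oil takes up water and they aggregate. Our silica is in the lower phase, so any aggregates sink away from the interface, and the standard analysis applies. We will correct for bulk drag, confirm that the strain was in the linear range, and check that signals exceed the blanks. We will then compare interfacial storage moduli at equal ages, with the spread between replicates. Curves without a plateau will be reported as films that are still aging.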